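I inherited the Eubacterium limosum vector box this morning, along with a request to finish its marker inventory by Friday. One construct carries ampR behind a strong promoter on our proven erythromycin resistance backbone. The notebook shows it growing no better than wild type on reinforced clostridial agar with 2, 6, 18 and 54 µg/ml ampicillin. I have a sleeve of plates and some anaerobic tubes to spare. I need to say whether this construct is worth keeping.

Every entry is ampicillin on agar, so I cannot condemn the gene yet. In this species, ampR can fail there and still work with carbenicillin or in broth.

I'll compare both strains on carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, and titrate each drug separately in the tubes. I expect plate selection around 15–25 µg/ml, narrow enough for threefold steps to skip. That estimate has thin support, so I'll verify fresh transformants beside a no-DNA control. Meanwhile, I'm recording "fails on ampicillin agar; otherwise untested."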